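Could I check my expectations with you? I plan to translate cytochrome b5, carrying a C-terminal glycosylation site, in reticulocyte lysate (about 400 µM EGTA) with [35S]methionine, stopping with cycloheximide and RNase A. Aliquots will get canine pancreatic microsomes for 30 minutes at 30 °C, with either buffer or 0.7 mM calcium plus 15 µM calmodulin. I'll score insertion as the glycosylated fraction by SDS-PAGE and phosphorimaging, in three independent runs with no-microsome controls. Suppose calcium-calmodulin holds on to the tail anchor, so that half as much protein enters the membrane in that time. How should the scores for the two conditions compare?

The score reports insertion only if tails reaching the lumen are glycosylated equally well in both conditions, so the first question is whether calcium-calmodulin could inhibit the marking step. To mimic a twofold insertion defect, it would have to leave half of the inserted molecules unmodified. However, oligosaccharyltransferase acts on the lumenal side, which added calmodulin cannot reach in sealed microsomes. Calcium at 700 µM, less about 400 µM bound by EGTA and up to 60 µM by calmodulin, leaves at most roughly 250 to 300 µM free. That is comparable to normal ER lumenal calcium, so substantial inhibition is unlikely.

Saturation could instead hide the difference if the glycan donor ran out or both reactions reached completion. Translation typically yields roughly nanomolar protein, a small load for a normal microsome addition, and glycosylation of an accessible site generally takes minutes, against a 30-minute incubation. Insertion itself might plateau in the buffer sample, but the supposed halving concerns the amount inserted at 30 minutes, so it already allows for that. Calmodulin, in roughly thousandfold or greater excess over the substrate, will not run out either.

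The calcium-calmodulin sample should therefore score about half the buffer value, for example 20% glycosylated against 40%. The slower-migrating glycosylated band should weaken, the unmodified band should gain correspondingly, and the total signal should stay similar. The no-microsome controls should show only the unmodified band.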